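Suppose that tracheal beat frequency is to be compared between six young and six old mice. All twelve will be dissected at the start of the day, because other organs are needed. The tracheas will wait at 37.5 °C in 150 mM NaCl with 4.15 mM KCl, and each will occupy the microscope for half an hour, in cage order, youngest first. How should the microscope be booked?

The arithmetic suggests one six-hour booking, but a queue gives every specimen a different storage time. Where the measured property changes during storage, position in the queue becomes a hidden treatment.

The old mice occupy the later positions. In these two salts, function is normal for about two hours, but frequency drops by nearly a third by six. The experiment would therefore tend to show that ageing slows cilia, even if age has no effect.

Both the bath and the booking need attention. Adding 10 mM glucose, or 1.80 g of the anhydrous sugar per litre, sustains frequency for twelve hours at this temperature, with no need to add calcium, magnesium or buffer. It does not hold frequency level. For reasons still unknown, the rate rises by roughly a third, so glucose alone would make the old mice appear faster.

Use the glucose bath and divide the booking into six one-hour blocks. Put one young and one old trachea in each, dissected close together and filmed in random order, and estimate the effect of age from the differences within blocks.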